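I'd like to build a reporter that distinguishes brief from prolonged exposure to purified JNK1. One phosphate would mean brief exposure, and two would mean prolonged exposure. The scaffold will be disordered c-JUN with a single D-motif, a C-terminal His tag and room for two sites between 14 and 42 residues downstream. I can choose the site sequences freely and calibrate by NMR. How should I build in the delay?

You need two reactions on one tethered chain to run at very different speeds. Distance looks like a convenient dial, but a flexible chain can deliver near and far targets almost equally well. If you simply put copies of one site at 14 and 42, expect them to fill at similar rates, leaving a poor window between your two signals.

Within this stretch, JNK1 takes its order mainly from the acceptor and its neighbours. Use serine for the early mark and threonine for the late one, each followed by proline. Match their flanks, since these can outweigh serine's advantage. Keep both downstream, because an upstream site is so slow that your second signal may never finish.

Experience differs between labs, so test the delay before relying on it. Fit each site to 1 − exp(−kt) and calculate r, the fast rate divided by the slow one. When the early site reaches 90%, the late one will be at 68% if r is 2, but only 21% if r is 10. Run the calibration to at least 3/k for the slow site, when it should be about 95% full.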